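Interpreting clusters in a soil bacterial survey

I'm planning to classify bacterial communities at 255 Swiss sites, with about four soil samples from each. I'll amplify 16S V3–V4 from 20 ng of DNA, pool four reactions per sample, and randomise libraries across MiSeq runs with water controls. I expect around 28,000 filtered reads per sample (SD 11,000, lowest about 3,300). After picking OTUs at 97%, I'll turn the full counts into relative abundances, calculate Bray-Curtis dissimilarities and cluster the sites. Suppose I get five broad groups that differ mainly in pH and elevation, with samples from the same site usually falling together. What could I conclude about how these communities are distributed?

If these groups turned out to be wrong despite clean water controls and randomised runs, where would I look? My first suspect would be unequal depth, because converting to proportions doesn't restore the rare taxa that a shallow library misses. A sample with 3,300 reads will look somewhat more dissimilar from everything else than it should. But Bray-Curtis weights taxa by abundance, most libraries are far deeper than that, and each site has about four samples. To create five groups, sampling noise would have to rival the large turnover expected between acidic and neutral soils, and depth would also have to track pH and elevation. With equal DNA input, randomisation and agreement within sites, I find that unlikely. A few borderline assignments might move, which reclustering after rarefaction would reveal.

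I'd also ask whether clustering has cut a continuous gradient into pieces, since it returns groups either way. That is quite plausible for soil, but it affects how sharp the boundaries are and leaves the environmental pattern intact. An ordination and silhouette widths would show how separate the groups are.

I'd conclude that Swiss soil bacterial communities are structured mainly along pH and elevation among the variables examined, and that samples within a site are generally more alike than samples from different sites. The five groups are a reasonable broad classification, though they may grade into one another. I'd describe the links as associations, since elevation also stands in for climate, vegetation and land use.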